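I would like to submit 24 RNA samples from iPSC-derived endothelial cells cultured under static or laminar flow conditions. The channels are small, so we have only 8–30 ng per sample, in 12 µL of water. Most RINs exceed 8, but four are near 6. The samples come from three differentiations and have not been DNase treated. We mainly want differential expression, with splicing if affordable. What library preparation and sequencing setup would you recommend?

I recommend a stranded, low-input total RNA preparation with ribosomal depletion and UMIs, such as Takara SMARTer Stranded Total RNA-Seq Pico v3. Random priming tolerates your RIN 6 samples and covers whole transcripts for splicing.

The samples need DNase treatment first, because this chemistry also amplifies genomic DNA. Use a heat-labile DNase compatible with the kit to avoid cleanup losses, then requantify 1 µL on a Bioanalyzer Pico chip. Use equal input throughout, around 5 ng if the lowest sample allows, and prepare all 24 together. The four poorer samples should be fine if DV200 exceeds about 50%.

Sequence paired-end 100 bp, aiming for 40 million read pairs per sample, or about one billion total. Splicing needs nearer 80–100 million, so check duplication after the first run and top up the same libraries if complexity and budget allow. At this input, expect reliable splicing results mainly for well-expressed genes. If you drop splicing, a low-input 3′ method at 5–10 million reads is cheaper.

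Please submit on dry ice in low-bind tubes, listing condition, differentiation and RIN. Flag whether the low RINs cluster in one condition, since degradation could mimic a flow effect. In the analysis, treat the three differentiations as your biological replicates in a paired design, and check KLF2 and KLF4 induction to confirm the flow response.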